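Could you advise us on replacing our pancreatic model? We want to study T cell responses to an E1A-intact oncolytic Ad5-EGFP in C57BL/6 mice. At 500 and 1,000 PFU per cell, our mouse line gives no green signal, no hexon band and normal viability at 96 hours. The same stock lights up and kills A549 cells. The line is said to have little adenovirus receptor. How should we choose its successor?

You may not need a successor. Neither those negatives nor the receptor's reputation proves failed entry. Mouse cells can halt the infection after making E1A, yet gain surface MHC I and CD80 and respond in vivo.

First, run the deciding experiment. Expose your line and A549 to 0, 10, 100 and 1,000 PFU per cell, and probe for E1A after 24 and 48 hours. Wash and harvest one well immediately to account for the inoculum. Check weak bands by RT-qPCR, including a reaction without reverse transcriptase. If new E1A appears, keep your model. Replace it only if A549 is positive and your highest dose remains negative.

Second, measure MHC I and CD80 on all live cells at roughly 100 PFU per cell, while E1A is detectable. Gating on green cells would discard the population you care about.

Third, compare vehicle, live virus, UV-inactivated virus and, if yours is armed, unarmed vector in your mice. Deplete CD8 cells to test immune dependence. This step matters because the supporting evidence comes from a single melanoma line and one backbone.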